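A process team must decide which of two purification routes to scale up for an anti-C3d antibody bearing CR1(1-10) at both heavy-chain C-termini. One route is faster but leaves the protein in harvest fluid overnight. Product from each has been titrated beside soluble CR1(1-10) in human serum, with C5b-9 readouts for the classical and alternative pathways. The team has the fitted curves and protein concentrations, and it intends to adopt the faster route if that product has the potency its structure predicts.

Alternative-pathway convertases assemble on clustered C3b, so an inhibitor bound there has other binding sites close by. The predicted potency follows from this.

Let M be the monomer's IC50 and F the fusion's, both in moles of intact protein per liter, measured on one plate with serum dilution treated identically. Both curves must reach their plateaus. Define R = M/F.

At concentration F, the fusion supplies 2F of CR1 units. If they act independently, half inhibition requires 2F = M, giving R = 2.

Now let tethering make each unit g times as effective. Then 2gF = M, so R = 2g. On clustered C3b, one bound unit can hold its partner beside another site, and g is roughly three to six. Classical convertases are built on C4b and appear to benefit less, leaving g near one. Intact product should thus give an alternative R near 6-12 and a classical R near two. The sizes are empirical and specific to this protein family, and the mechanism is inferred. A single-CR1 fusion and an untargeted bivalent Fc fusion help test it.

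Clipping separates the partners and returns g to about one. Alternative R then collapses while classical R may still pass. A target of two would therefore endorse a route that damages the product.

To decide, calculate both ratios for each route. Apply provisional limits of 4-15 for alternative and 1-3 for classical, replacing these judgments with the mean of log R plus or minus three standard deviations once verified lots have been run independently. If alternative R is near 1-3, check for clipping. If both ratios are low, suspect overestimated concentration or inactivation. If either is too high, check for degraded reference, concentration error or aggregation. Adopt the faster route only if it meets both limits and hemolysis confirms the pattern.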